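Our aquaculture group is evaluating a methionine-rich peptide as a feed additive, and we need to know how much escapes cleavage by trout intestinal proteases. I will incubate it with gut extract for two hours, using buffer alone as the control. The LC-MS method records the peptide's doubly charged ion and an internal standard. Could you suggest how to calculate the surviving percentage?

Before running samples, add channels 8 and 16 m/z units above your doubly charged ion, plus higher steps if a final full scan shows them. These capture oxidized peptide, which has escaped cleavage and might make up almost half the total. Leaving it out would exaggerate digestion. For every sample, calculate R = (unmodified area + all oxidized areas) / internal standard area, including the earlier-eluting oxidized peaks. Survival is 100 × R(t)/R(0). Buffer alone is no substitute for this, since oxidation may be different in the gut extract.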